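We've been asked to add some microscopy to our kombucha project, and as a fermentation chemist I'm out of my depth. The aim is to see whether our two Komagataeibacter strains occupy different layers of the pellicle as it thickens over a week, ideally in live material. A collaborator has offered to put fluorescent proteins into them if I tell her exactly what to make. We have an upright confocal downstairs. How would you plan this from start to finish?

I would make one strain green and one red, grow a separate pellicle for each time point, and image both intact pieces and fresh cross sections. Cellulose scatters light, so expect to see only tens of micrometres into a pellicle that may become millimetres thick.

Ask for each strain in both sfGFP and mScarlet-I, giving four constructs so you can swap colours. Specify the same constitutive promoter, proven in Komagataeibacter, ideally at a neutral chromosomal site. Plasmids are quicker, but need checking for retention over a week without antibiotics. Keep the proteins cytoplasmic, where they are partly protected from the acid. Compare each construct with its parent for growth, acid production and pellicle dry weight, since cellulose-negative mutants arise readily, especially with shaking. A label could alter how one strain's cells clump even when these match, so before mixing, also image all four and both parents grown alone, using the same far-red DNA stain. Drop any construct that consistently looks different from its parent.

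Start with static cultures in Hestrin-Schramm medium at 28 to 30 °C, using about 5 ml per well in six-well plates, then confirm in your tea. Mix strains 1:1 at a total OD600 near 0.05, releasing the inoculum cells with cellulase and washing well first. Harvest on days 2, 3, 5 and 7 in three independent runs, including both colour pairings (if all four constructs passed), single strains and an unlabelled control.

Cut roughly 1 mm slices with a razor, keeping track of the air side, and lay them cut face up under a coverslip. Ask the facility for a 20x or 25x water objective and sequential 488 and 561 nm excitation. Calcofluor white, excited at 405 nm, shows the cellulose. Tile from top to bottom, then plot each strain's share of cell area against depth in Fiji. Real layering follows the strain when the colours are swapped.

Pilot one week-old pellicle first, because acidity and low oxygen can make occupied layers look empty. If dark regions brighten after an hour or two in aerated pH 7 buffer, add that step. If they stay dark, check for cells with a DNA stain, and fall back on strain-specific qPCR of horizontal slices.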